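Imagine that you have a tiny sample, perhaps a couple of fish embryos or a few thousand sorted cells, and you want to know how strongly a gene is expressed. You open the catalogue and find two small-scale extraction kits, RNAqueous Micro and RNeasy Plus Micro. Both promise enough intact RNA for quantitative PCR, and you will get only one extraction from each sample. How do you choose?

Ask how much genomic DNA remains, because it masquerades as transcript. You might bet on the RNAqueous DNase, yet it can fall short, even with another digest afterward. RNeasy's gDNA Eliminator column by itself leaves very little at this scale. That is a thinly tested default, so check yours. Omit reverse transcription and amplify 2 ng of RNA, alongside water controls, for an ordinary genomic gene target and a multicopy repeat. Many copies make otherwise invisible residue detectable. Faint repeat signal alone is tolerable. If the gene amplifies too, digest and measure again.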